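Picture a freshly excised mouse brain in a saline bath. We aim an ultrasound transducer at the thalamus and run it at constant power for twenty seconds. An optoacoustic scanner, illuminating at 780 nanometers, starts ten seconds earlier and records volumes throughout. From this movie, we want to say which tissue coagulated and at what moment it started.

You might predict that coagulation steepens the climb, with a peak at switch-off. Yet the focus can peak within seconds and then fade under full power. Coagulated brain scatters more, so less light probably gets inside. Choose the brightest voxels and you may choose the warm surroundings.

So we read the history of the signal. Subtract each voxel's baseline median and divide by it. Throw away those that only fall. Now imagine an onion shaped like the focus, h times longer than wide, and average within layers about 0.3 millimeters thick. The moment the center turns down is your probable onset.

For each layer, fit A(1 − exp(−t/τ)), stopping at switch-off so that cooling cannot fool you. A clear rise that breaks off, with R² below about 0.95, indicates lesion. Take the outermost such layer and compute (4/3)πhr³ at its inside and outside. Report both numbers.

Be aware that findings elsewhere are mixed and the timing lacks independent verification. Check your boundaries against stained sections, and make sure untreated tissue gives a flat line.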